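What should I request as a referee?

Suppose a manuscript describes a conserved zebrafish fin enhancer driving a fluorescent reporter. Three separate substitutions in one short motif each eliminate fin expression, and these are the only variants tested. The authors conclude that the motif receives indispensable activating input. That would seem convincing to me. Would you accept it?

Ask for a deletion of the motif and its surroundings, assayed beside the wild type and substitutions in zebrafish. Two nested truncations are best, as endpoints matter and internal deletions alter spacing. In the mouse Shh limb enhancer, independent substitutions can silence a reporter that still works with their region cut off. If, as seems likely there, a damaged patch can incapacitate the remaining enhancer, all three fish mutants could share that fault.

Reduced expression after deletion would support the authors, although other sites would be lost too. Persistent expression should prompt inversions of the region, with and without a substitution and with varied breakpoints. Rescue plus an active unmutated inversion establishes that context matters.

Persistent expression would not exclude an activator. If one normally offsets a repressor next door, deletion could remove both sites. The authors should then mutate neighbors separately and with the substitution, particularly if inversion fails. Calling the region dispensable for the gene would also require a genomic edit.

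Recommend revision, with the deletion as your main request.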